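At 50 µM, the DNA label EdU lets normal yeast replicate, yet it can severely slow a mutant defective in chromatin assembly. Nobody knows why. Labelling both strains identically therefore exaggerates the mutant's defect.

Pipettes used to record from pairs of neurons can detect fewer connections than optical methods do. Their solution possibly leaks out and suppresses transmission, although the recordings look clean. In both cases, the means of detection appears to change the living activity being detected.

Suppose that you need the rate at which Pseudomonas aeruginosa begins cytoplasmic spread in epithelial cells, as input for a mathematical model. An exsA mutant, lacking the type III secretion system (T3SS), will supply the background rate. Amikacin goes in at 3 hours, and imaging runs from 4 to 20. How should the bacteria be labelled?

Set the obvious choice, arabinose-inducible GFP in both strains, beside those cases.

| Tool | Activity reduced | False impression |
|---|---|---|
| EdU | Mutant replication | Strains too different |
| Pipette solution, possibly | Transmission | Circuit too sparse |
| Arabinose induction | Wild-type secretion and spread | Strains too alike |

The last row is a particular fact about these bacteria, and its mechanism is unresolved. The mutant stays vacuolar either way, so the model would inherit too low a rate.

- Label wild type with a T3SS-promoter GFP reporter, which needs no inducer.
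- Use inducible GFP only in the mutant, which cannot activate that reporter. Add 1% arabinose at 3.5 hours.
- Apply the rate only to T3SS-expressing bacteria, because the reporter misses the rest. For the whole population, add inside/outside antibody staining of parallel fixed wells.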